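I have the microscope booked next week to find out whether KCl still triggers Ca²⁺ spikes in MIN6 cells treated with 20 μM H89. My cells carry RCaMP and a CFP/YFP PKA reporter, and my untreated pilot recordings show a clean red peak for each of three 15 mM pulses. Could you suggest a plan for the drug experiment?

Prepare sister dishes expressing YC-Nano50 plus RCaMP, because under H89, RCaMP can stay flat while spikes continue. Its Kd is near 1 μM, against roughly 50 nM for YC-Nano50. Omit the PKA reporter from these dishes, since its colors overlap with YC-Nano50's.

Pulse both sets identically, with and without H89, maintaining the drug through washes. Score spikes from YC-Nano50's baseline-normalized yellow/cyan ratio, requiring reversible, pulse-locked rises above buffer-only controls. If only YC-Nano50 responds, report that spikes persist in parallel cells, without claiming that their amplitude is unchanged.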